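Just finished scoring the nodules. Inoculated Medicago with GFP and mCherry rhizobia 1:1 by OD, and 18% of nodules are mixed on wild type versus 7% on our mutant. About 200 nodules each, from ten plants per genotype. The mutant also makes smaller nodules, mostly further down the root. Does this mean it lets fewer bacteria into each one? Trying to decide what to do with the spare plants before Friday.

Possibly, but you can't conclude that yet. The difference is probably real if it holds across plants, but mixed nodules report how often more than one founder establishes, rather than how many bacteria enter or end up inside. Smaller, lower nodules also suggest delayed nodulation, which could give the same result. Younger nodules may have a second colour too small to see, and lower roots may meet a sparser or patchier inoculum.

I'd use the spare plants to compare nodules of similar age and position. Before touching them, calculate the mixed fraction per plant and, if you have images, compare genotypes within size and position classes. Check the green-only to red-only ratio too, since equal OD doesn't guarantee equal nodulation and a skew lowers the mixed fraction.

- If the spares are already inoculated, harvest half before Friday, recording each nodule's size, depth and colours blind to genotype. Section about 50 per genotype at 70 to 100 µm for confocal, including apparently single-colour ones, to see whether you're missing small sectors. Leave the rest, including wild type, for another two weeks to see whether the mutant catches up.
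- If they're uninoculated, mark the root tip positions if accessible and flood the roots evenly with your usual mix, plating it to check the ratio. Count infection threads and primordia on a few plants at five to seven days, then score nodules near the marks at three to four weeks.

If the gap disappears after matching, timing, position or detection is the likely explanation. If it persists, fewer successful founders is a fair interpretation, and fewer or aborted infection threads would point to the step affected. To measure bacterial load, surface sterilise, crush and plate individual size-matched nodules, bearing in mind that this counts only bacteria that can regrow.

If you have only a few spares, keep them growing, since the later time point will tell you the most.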